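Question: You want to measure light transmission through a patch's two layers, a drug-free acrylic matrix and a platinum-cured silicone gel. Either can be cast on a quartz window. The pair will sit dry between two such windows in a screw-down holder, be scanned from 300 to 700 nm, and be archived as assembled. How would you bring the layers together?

Model answer: Heat damage to a drug is the usual concern, but this matrix contains none. The job does involve a potentially weak join, and such joins can give way when liquid or traction acts on them. A laser weld made slightly too deep in a fly embryo, for instance, holds only until the tissue pulls it loose. In a wearable patch, removal supplies the traction and can strand laminated silicone on the skin, which is why that silicone is cured directly on thoroughly dried acrylic.

These layers, however, are never wetted or pulled apart, so ordinary lamination will do. Dry the acrylic on one window and cure the silicone on the other. Press the coated faces together without trapping air, tighten the holder, and scan.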